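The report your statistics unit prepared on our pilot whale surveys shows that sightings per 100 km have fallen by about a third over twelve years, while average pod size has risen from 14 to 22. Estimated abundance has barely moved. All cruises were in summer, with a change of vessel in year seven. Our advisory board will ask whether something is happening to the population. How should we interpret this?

The surveys show no clear change in abundance, and they do not yet establish a change in grouping. Two thirds as many pods, each 22/14 times as large, gives about 105 percent of the original number of whales. My first suspect for the apparent shift is the vessel change.

There are three explanations worth testing:

- Pods may be recorded differently. A higher platform, new observers or closer approaches can turn several subgroups into one large pod, producing exactly this offsetting pattern. Compare protocols, talk to observers from both periods and, where possible, rescore sightings under one pod definition.

- Small pods may be missed more often. A faster or lower vessel would reduce sightings and raise mean size. Fit detection with vessel, pod size and sea state as covariates, and see whether the size increase persists close to the trackline.

- The whales may really be gathering in larger groups, perhaps because summer prey is more concentrated. Look for matching shifts in sighting location, depth and water temperature. This alone would not imply decline.

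The quickest test is to plot annual sighting rate and pod size, marking year seven. A step there points to methods, while a trend within both vessels' periods points to biology. Plot median pod size too, because a few huge aggregations can move the mean. With only six years per vessel the result may be ambiguous. In that case, record pods under both old and new conventions next cruise, or run the vessels together if the old one is available.

Before the meeting, ask us for the confidence interval on the abundance trend and the smallest decline the series could detect. Whale surveys can miss substantial declines, and these describe only summer use of the survey area.

I would tell the board: "We have detected no change in summer numbers, although a moderate change cannot be excluded. We are recording fewer, larger pods, and are checking whether that reflects whale behaviour or our change of vessel."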